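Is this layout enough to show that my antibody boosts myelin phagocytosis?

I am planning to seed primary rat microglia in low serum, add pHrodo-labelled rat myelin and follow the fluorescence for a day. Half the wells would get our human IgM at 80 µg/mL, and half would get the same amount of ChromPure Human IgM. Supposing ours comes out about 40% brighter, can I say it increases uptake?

Add wells containing cells, myelin and antibody buffer alone to every plate, and measure any increase against those vehicle wells. In your system, that control IgM can pull the 24-hour signal below vehicle. If it took away 30%, an antibody that did nothing would look about 40% brighter, which is the very result you are hoping for.

Keep the isotype wells, because they tell you about specificity. Match the buffer across all three groups, keep the IgM doses equal, and leave complement available, for instance with 0.5% serum that has not been heat-inactivated.

Take images every two hours, subtract background and use the area under the 24-hour curve. In each of at least three independent experiments, work out antibody/vehicle, antibody/isotype and isotype/vehicle. Calculate confidence intervals on the logs, convert them back and report all three ratios.

Write "increases uptake" only when the antibody/vehicle interval lies wholly above 1, and add "specifically" only when the antibody/isotype interval does too.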